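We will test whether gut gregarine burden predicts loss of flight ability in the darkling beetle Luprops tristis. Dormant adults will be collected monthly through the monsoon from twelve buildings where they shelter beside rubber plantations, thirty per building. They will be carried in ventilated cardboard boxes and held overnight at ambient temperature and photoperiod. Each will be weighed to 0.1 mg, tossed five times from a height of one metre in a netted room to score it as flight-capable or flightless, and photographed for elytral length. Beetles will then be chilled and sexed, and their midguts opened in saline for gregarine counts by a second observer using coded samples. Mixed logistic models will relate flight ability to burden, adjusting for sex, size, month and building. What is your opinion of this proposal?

Picture what happens when we toss one of these beetles. The test assumes that an insect able to fly will try to do so when it finds itself falling. That is reasonable for alert, active fliers, but we are collecting adults in prolonged dormancy, when responsiveness is suppressed. Darkling beetles also commonly react to handling by becoming still, and a one-metre fall gives them only about half a second to open their elytra and unfold their wings. A beetle with a perfectly sound flight apparatus could drop five times out of five.

These animals flew into the buildings, and survivors normally fly out when dormancy ends, so failure during the monsoon need not mean lost ability. One night at ambient temperature and photoperiod is unlikely to rouse them. We might score almost everyone as flightless, or obtain variation that mostly reflects depth of dormancy. If gregarines drain reserves and make their hosts more restless, heavily infected beetles could even appear to fly better. Adjusting for month and building would not remove those individual differences.

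Other concerns look smaller. Gregarine numbers may decline while hosts are not feeding, but month is in the model, and current burden remains a legitimate predictor. Chilling comes after the flight test, so it cannot affect the score. Ventilated boxes limit the accumulation of defensive secretions, and coded counts in fresh saline suit these fairly large parasites.

I am fairly confident that the toss test risks mistaking dormancy for flightlessness, so I would make two changes. First, since we already dissect each beetle, open the thorax and grade flight muscle size and wing condition, using that as the main outcome while recognising that muscle reduction may be reversible. Second, validate those grades against repeated flight trials in beetles emerging from dormancy, confirming that the trial makes active beetles fly. Only with that link would I describe an association with burden as loss of flight ability.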